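A cell that loses the signal we recognise it by can vanish from our count without leaving the sample. Think of a culture infected with a fluorescent reporter virus. The cells fuse and, as they die, stop glowing. Some remain attached, plainly visible as clusters of nuclei, yet a fluorescence count calls them uninfected. What changed was their visibility.

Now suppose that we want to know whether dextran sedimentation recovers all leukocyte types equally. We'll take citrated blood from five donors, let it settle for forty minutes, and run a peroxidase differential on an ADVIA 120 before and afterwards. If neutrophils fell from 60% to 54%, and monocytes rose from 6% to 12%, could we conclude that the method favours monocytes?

Between our two measurements comes a treatment that can change how cells look, and a change of appearance can pass for a change of numbers. Myeloperoxidase is our glow, and sedimentation, which makes neutrophils release it, does the dimming. These cells needn't be dying, though, and the analyser puts the faint ones in its monocyte gate. Misreading just a tenth of our neutrophils would produce that entire result with perfectly equal recovery.

So we couldn't draw the conclusion, because isolation itself invalidates the second differential. As in the culture, nuclei help. The baso channel reads nuclear features and still gives a sound total. It can't tell lymphocytes from monocytes, however, so we need another measurement. Keep the whole-blood differential, classify the isolated cells by flow cytometry with lineage markers, and multiply those fractions by the total recovered. Then compare each type's yield with the number that went in.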